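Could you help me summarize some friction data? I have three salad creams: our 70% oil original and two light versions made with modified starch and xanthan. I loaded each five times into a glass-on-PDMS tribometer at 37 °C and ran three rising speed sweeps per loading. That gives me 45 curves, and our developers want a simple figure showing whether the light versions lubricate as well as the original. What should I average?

Average by sweep number, and keep sweep 1. For each salad cream, calculate the mean and standard deviation of the five first sweeps at every speed. Repeat for the second and third sweeps, then compare products in three panels.

Shear and warmth alter the sample, so consecutive sweeps measure successive states, and only the first shows nearly intact salad cream. Friction can fall further in starch- and gum-thickened recipes than in full-fat ones. Discarding sweep 1 as running-in could therefore nearly erase the original's advantage, while pooling all fifteen curves would dilute it.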